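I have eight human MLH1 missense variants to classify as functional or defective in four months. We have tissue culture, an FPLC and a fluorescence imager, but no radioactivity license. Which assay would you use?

I would use an in vitro mismatch repair complementation assay with a restriction digest readout. It measures repair directly and needs neither radioactivity nor purified variants.

1. Coexpress each variant with PMS2 in HEK293T cells, which lack MLH1, and prepare extracts at 48 hours. Include wild type, empty vector, benign I219V and pathogenic G67R.
2. Blot for MLH1 and PMS2, since unstable variants can be pathogenic yet repair well when overexpressed.
3. Prepare a nicked G-T plasmid in which repair restores a restriction site. Start this first, because it usually takes the most troubleshooting.
4. Combine 100 ng substrate, 50 µg untransfected HEK293T nuclear extract and about 5 µg variant extract. Incubate for 15 to 30 minutes at 37 °C with about 110 mM total KCl (counting salt from the extracts), 5 mM magnesium, 1.5 mM ATP and 0.1 mM dNTPs.
5. Purify, linearize and digest the DNA, then quantify on a stained gel using three independent transfections.

Allow six weeks for setup, six for measurements and the remainder for repeats. Above 70% of wild type with normal expression suggests functional, and below about 25% suggests defective, but clinical classification needs calibration with more known variants. Retest variants that pass at about 140 mM KCl, or as near as wild type tolerates, since lower salt can hide a defect with purified yeast proteins. That may not hold in human extracts, so confirm any drop relative to wild type in cells.

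If your extracts stay inactive, switch to 6-thioguanine sensitivity in stably complemented MLH1-null cells. Save the FPLC for purifying ambiguous variants, and check all eight for predicted splicing effects, which cDNA assays miss.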